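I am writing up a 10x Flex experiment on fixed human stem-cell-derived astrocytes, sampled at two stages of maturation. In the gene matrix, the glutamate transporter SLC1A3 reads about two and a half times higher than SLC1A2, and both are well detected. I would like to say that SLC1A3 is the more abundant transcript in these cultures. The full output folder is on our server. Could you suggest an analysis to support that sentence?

A gap of that size could arise simply because three probes work for SLC1A3 and only one works for SLC1A2. Flex sums a gene's probes, and the weakest can yield less than a hundredth of the strongest.

Begin by tabulating mean counts per probe from the raw probe-by-barcode matrix. Use called cells from both stages together, with zeros included. This table matters most, since it shows how many probes really support each transporter.

Next, set aside any probe below a fifth of its own gene's best. For each cell and gene, add the remaining counts and divide by the number of remaining probes, then normalize. Because the cutoff is heuristic, also run it at 10% and 30%. Make sure each top probe follows astrocyte identity and that excluded probes reveal no rare population.

If the gap shrinks away or reverses, leave out your sentence. If it persists, report a consistently higher SLC1A3 signal and show both calculations. Averaging is not established as more accurate, and a claim about absolute abundance needs independent measurement.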